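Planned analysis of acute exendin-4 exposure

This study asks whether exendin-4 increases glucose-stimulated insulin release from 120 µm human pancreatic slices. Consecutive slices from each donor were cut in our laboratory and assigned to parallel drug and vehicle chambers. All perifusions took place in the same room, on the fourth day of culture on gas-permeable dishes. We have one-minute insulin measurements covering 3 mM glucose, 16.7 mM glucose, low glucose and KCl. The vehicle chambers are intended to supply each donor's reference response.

A reference response can be misleadingly low when slices are assayed within hours of cutting or, probably, shipping. Such slices need about a day in well-oxygenated culture first. Ours were already on their fourth day under those conditions and had not traveled, so the vehicle chambers are a suitable reference and the standard paired analysis applies.

For each chamber, we will divide every fraction's insulin by the basal mean and integrate this index over a fixed high-glucose window. Replicate chambers will be averaged within each donor and treatment. We will take the logarithm of each donor's drug-to-vehicle ratio, calculate the mean and its 95% confidence interval across donors, and convert these back to fold changes. The donor is the unit of replication.

Quality checks will require steady basal secretion and evident glucose and KCl responses in the vehicle chambers. A biphasic shape will not be required. Absolute secretion will be reported alongside the index, because a shift in basal release could alter the apparent drug effect.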